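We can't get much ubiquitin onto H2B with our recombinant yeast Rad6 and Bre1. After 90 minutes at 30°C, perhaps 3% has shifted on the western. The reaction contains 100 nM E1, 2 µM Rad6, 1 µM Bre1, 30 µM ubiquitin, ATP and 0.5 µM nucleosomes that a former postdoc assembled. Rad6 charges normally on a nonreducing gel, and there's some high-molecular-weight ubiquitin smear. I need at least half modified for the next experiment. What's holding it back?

My best bet is the minimal system itself. Yeast Rad6 and Bre1 modify nucleosomes inefficiently, and the smear suggests competing chain formation or self-ubiquitination. Try 5 to 10 µM Bre1, about 50 mM salt, ATP regeneration and lysine-free ubiquitin, sampling over four hours. Adding Bre1's partner Lge1 may help.

Run fresh wild-type nucleosomes alongside, because the inherited ones could have fallen apart or carry mutations in the acidic patch or target lysine (yeast K123, vertebrate K120). If only those work, replace your stock. If neither improves, try fresh full-length Bre1. If your histones are vertebrate, include yeast nucleosomes too, since the sequences differ, though Bre1 may not care. Quantify by Coomassie, since ubiquitin can mask H2B epitopes.

Reaching 50% is a stretch, so after one round I'd buy H2Bub nucleosomes or crosslink G76C ubiquitin to H2B K123C (vertebrate K120C) with dichloroacetone, provided you don't need a cleavable linkage.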